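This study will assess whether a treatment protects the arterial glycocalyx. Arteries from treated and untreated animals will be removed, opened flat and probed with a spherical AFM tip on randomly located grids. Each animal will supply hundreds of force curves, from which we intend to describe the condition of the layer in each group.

Curves will be classified before their fits are interpreted. Excised arteries include bare patches, where brush fitting produces artificially short lengths and high moduli, so pooling would confuse protection of area with protection of thickness.

A two-component Gaussian mixture of log brush length and log deep modulus will identify the long, soft population as covered. We will accept the division only if the clusters are distinct and form spatial patches. Each animal will have two endpoints: percentage covered and geometric mean length at covered sites. Lengths from bare sites will be discarded.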